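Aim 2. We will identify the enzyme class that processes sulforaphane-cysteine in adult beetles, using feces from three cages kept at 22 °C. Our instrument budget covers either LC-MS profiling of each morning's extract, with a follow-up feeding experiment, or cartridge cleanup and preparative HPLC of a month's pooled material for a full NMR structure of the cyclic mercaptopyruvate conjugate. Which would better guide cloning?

Review: The second option reads a pathway from whatever survives lengthy handling. Unstable compounds keep reacting throughout that time, so early species dwindle and their descendants accumulate. Arginine oxygenase assays raise a similar difficulty: a doubly hydroxylated product decays on standing, and an apparent intermediate may simply be its debris.

In your extracts the vulnerable species is a 4-amino analogue that still carries the cysteine nitrogen. Purification converts it spontaneously to the mercaptopyruvate conjugate, so a flawless structure could send you after the wrong genes.

Take the first option, because isolating that conjugate cannot establish transamination. Inject before any cleanup, include controls from a precursor-free diet, and seek an earlier peak 0.984 Da lighter. Use the [¹³C₃,¹⁵N]cysteine conjugate for the feeding. Expect shifts of four daltons for the amino form and three for the hydroxy form, putting both at nominal m/z 299, so distinguish them by retention time. If ¹⁵N is retained, prioritize enzymes that oxidize the amino group.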